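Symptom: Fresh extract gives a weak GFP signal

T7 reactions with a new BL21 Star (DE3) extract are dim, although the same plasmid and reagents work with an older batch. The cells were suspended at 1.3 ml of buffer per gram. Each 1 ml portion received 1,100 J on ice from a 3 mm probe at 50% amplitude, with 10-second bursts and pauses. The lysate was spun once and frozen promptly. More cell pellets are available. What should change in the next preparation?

The likely cause is excessive sonication combined with immediate freezing. BL21 Star is often said to need no run-off, the warm incubation that follows clarification. That rule works after optimal lysis but can reverse at twice the energy, even in T7 reactions. Repeating the preparation with faster freezing will not address this.

1. Divide the delivered joules by the suspension volume. Under these conditions, about 270 J/ml is low, 540 J/ml is optimal, and 1,070 J/ml is excessive. This batch received 1,100 J/ml. Other probes or volumes require their own calibration.

2. Aim for 540 J/ml with the remaining pellets, and record what each tube actually receives.

3. Supplement the lysate with DTT to 3 mM and clear it at 12,000 × g for 10 minutes at 4°C.

4. If the dose was near the optimum, flash-freeze the supernatant directly. This combination usually performs best.

5. If a tube again received about double, keep its supernatant at 37°C for one hour. Repeat the spin, leave any pellet behind, and flash-freeze aliquots. Expect improvement, but do not count on matching properly sonicated extract.

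6. If the energy reading was lost, split that lysate and finish one half each way.

7. To verify the diagnosis, prepare portions at both 540 and 1,100 J/ml, and finish each with and without run-off. Express GFP in triplicate at 30°C for 20 hours. At each dose, divide soluble yield with run-off by soluble yield without it. The ratio should exceed one at the higher dose. Use the interaction term of a two-way ANOVA to test whether the effect of run-off depends on energy.

Support for this remedy is narrow, and its direction is more certain than its size. Confirm the outcome with an independent preparation before changing the written protocol.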